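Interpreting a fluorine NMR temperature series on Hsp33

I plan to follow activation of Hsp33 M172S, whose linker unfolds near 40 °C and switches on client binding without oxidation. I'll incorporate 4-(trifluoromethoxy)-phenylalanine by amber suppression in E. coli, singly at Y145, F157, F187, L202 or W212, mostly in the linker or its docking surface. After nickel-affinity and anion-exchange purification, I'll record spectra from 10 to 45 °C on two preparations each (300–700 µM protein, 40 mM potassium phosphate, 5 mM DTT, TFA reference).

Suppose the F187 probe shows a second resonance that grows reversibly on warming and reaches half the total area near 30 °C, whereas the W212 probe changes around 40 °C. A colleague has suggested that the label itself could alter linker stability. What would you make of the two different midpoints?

Your colleague is probably right. The likeliest explanation is that the label at 187 destabilises the folded, docked linker, so that this variant opens about 10 °C early. The two midpoints would not establish that Hsp33 M172S unfolds in two steps.

Each midpoint comes from a different protein. At 187 you are adding a bulky trifluoromethoxy group within a region whose packing holds the chaperone inactive, and M172S has already made that arrangement marginally stable. As a rough estimate, an unfolding enthalpy of 150–300 kJ/mol would mean that a 10 °C shift takes only 5–10 kJ/mol of destabilisation. One poorly accommodated side chain can easily cost that much. The effect also depends on the site, so using the same label in both variants does not cancel it.

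The W212 variant changes where the parent does, which suggests that it reports the normal transition. The F187 resonance is consistent with a second conformation in slow exchange, and its reversibility argues against irreversible aggregation. However, both an early local movement and a shifted overall transition could give that spectrum, and both would repeat across preparations.

To distinguish them, compare the two labelled variants with unlabelled M172S by circular dichroism melts in the same buffer and at matched concentrations. Also measure chaperone activity across roughly 20–45 °C, using a chemically denatured client so that the assay does not depend on heat to unfold it.

If the F187 variant loses structure and becomes active near 30 °C while the parent does not, the probe is faithfully reporting a protein that it has destabilised. If its melt and activation still match the parent, a local change preceding activation becomes credible. Until then, use W212 as the better guide to the parent's activation temperature, and assign the 30 °C midpoint only to the F187 variant.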